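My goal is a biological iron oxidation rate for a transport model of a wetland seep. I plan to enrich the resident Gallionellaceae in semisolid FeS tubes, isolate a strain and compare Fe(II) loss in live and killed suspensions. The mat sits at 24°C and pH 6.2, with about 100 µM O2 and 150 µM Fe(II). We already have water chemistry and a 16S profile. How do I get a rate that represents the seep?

Your rate depends on which strain you isolate, so change the enrichment first. Semisolid tubes select at roughly 10–30 µM O2 and under 10 µM Fe(II), far below your seep. Liquid over level FeS also misses, as cells settle with their oxides into near anoxia. You want them to settle on an FeS-free shelf at seep concentrations.

1. Reproduce the seep's Na, K, Mg and Ca, and verify conductivity. Include 0.2 mM ammonium, 0.3 mM phosphate, trace metals and vitamins. After autoclaving, match alkalinity and pH using bicarbonate and CO2.
2. Give 1–2 mL of sterile 0.5% agarose medium 30 minutes to gel in a 10 mL screw-cap tube.
3. Autoclave 1:1 FeS suspension and medium containing 1.3% agarose. Pipette 0.5–0.8 mL onto one side at a 45° tilt and let it gel there. The base left showing is your shelf.
4. Overlay 4 mL of liquid medium under air. Reducing headspace oxygen to seep levels would probably leave too little below.
5. Monitor uninoculated shelves for two weeks by oxygen microelectrode and Fe(II) colorimetry. Tune plug volume or overlay depth toward your 100 µM O2 and 150 µM Fe(II).
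6. Introduce 100 µL of mat at 10^-4 to 10^-6, and keep it dark at 24°C for 14 days. Include the highest dilution, which may enrich best.
7. Collect shelf solids and divide Gallionellaceae 16S copies by total bacterial copies from qPCR. This ranks tubes but is not a cell fraction.
8. Pass the leading tube through three or four dilution series to 10^-7 and confirm purity.

Now run your assays at seep chemistry, subtract the killed rate from the live rate, and divide by counted cells per volume.

The approach has been tried at few sites and may recover a less abundant lineage. Locate your isolate in the 16S profile before letting its rate stand for the seep.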